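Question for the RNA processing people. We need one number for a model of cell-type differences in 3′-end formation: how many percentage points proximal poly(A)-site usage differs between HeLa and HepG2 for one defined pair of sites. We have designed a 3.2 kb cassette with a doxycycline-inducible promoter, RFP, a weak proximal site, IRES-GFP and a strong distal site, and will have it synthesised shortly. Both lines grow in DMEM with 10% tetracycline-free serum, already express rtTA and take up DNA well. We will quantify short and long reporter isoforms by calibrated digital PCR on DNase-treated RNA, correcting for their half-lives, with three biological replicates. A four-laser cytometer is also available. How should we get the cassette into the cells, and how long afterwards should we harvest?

Since both lines take up DNA well, the easy course is to transfect and harvest a day or two later. Would that give the number your model needs? Unequal uptake largely cancels in an isoform ratio, DNase deals with plasmid carryover, and you are already correcting for half-lives. The cytometer adds little, because IRES activity can differ between lines.

What does not cancel is the state of the template. Choosing between a weak upstream site and a strong downstream one depends on processing factor availability and on how quickly polymerase reaches the second site. Transfected cells can carry hundreds of plasmids with atypical chromatin, and transcription can run around the circle. These effects could shift usage by different amounts in each line. That might be tolerable for ranking sites, but you want the size of a cell-type difference, and replicates would not reveal the bias.

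That favours integration. Lentivirus is a poor fit, because sense-oriented poly(A) sites can truncate the vector genome during packaging, and reversing the cassette still leaves you with scattered insertions. A transposon avoids packaging but also varies position and copy number. Targeting one locus makes the lines most comparable, and with synthesis still ahead, homology arms and a selection marker are easy to add. You would then need to wait for unintegrated donor to dilute out, and induce long enough to approach the steady state that a simple half-life correction assumes.

I would knock the cassette into AAVS1 in both lines with Cas9, select and expand for about three to four weeks without doxycycline, then harvest after 48 hours of induction, assuming typical half-lives of under ten hours. Use three independent pools per line as your replicates, confirming targeting and copy number by junction and digital PCR. I am fairly confident this is the better measurement, although I cannot say how far transient transfection would have missed.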